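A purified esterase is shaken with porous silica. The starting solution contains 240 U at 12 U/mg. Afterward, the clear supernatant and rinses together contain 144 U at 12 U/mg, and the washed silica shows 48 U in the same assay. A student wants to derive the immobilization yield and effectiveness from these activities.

Total activity equals protein mass times specific activity, so A = Pa can fall through either factor. When shaking with a carrier inactivates dissolved enzyme, a falls, and binding must be calculated from protein. Here, a is 12 U/mg both before and after, so A₀ − A₁ = a(P₀ − P₁), and the missing activity tracks the bound protein.

Dividing by A₀ = aP₀ gives (A₀ − A₁)/A₀ = (P₀ − P₁)/P₀. The usual activity calculation therefore holds. Yield is (240 − 144)/240 = 40%, and effectiveness is 48/96 = 50%.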